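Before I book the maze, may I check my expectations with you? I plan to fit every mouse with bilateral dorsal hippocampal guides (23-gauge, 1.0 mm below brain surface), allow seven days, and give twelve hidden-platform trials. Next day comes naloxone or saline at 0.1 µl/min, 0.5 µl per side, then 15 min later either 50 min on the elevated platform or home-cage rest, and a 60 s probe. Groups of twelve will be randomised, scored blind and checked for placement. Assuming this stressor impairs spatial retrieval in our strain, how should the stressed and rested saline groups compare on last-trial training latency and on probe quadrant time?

Take the order of events first. The last training trial happens a day before any infusion or stress, so at that point the two saline groups are just random samples of mice with the same surgery and training. Nothing can separate them systematically yet. Single-trial latencies are noisy, so with twelve per group the means won't match exactly, but both should have fallen from the first trial.

On probe day, both groups get the same five-minute infusion and fifteen-minute wait, and only then do their experiences differ. I do wonder whether handling for the infusion could stress the rested mice enough to hide the effect. For that to happen, a brief procedure followed by over an hour of recovery would have to impair retrieval about as much as fifty minutes on an exposed platform ending just before the swim. That seems unlikely, and the stressed mice get the handling too. Any tissue damage from the guides is also shared, and you are checking placements.

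Saline won't block the stress response, so on your assumption the stressed mice should have more trouble retrieving the platform's location. Chance in a 60 s probe is 15 s per quadrant. As a rough guide, rested mice that have learned the task might spend 20 to 27 s in the target quadrant, with stressed mice nearer 15 to 19 s, though the size of the gap depends on your strain and pool.

So expect the two saline groups to have similar last-trial training latencies, and the stressed group to spend less time in the target quadrant on the probe, moving towards chance while the rested group keeps a clear preference.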